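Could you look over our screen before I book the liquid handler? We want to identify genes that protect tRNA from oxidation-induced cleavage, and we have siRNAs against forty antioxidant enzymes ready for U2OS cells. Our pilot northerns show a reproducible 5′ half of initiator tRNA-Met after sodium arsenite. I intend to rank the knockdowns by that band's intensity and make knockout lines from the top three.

Change the stressor to menadione (100 µM, 2 hours) before ranking anything. The antioxidant N-acetylcysteine prevents cleavage caused by menadione yet leaves arsenite's intact, so your current ranking might not reflect oxidation.

Your band reports both RNase liberation from RNH1 and oxidative shutdown of RTCB ligase. Arsenite achieves only liberation, peroxide only shutdown, and menadione both.

Experience varies among groups, so first pilot vehicle and menadione, each with and without 5 mM N-acetylcysteine. Since that thiol can react with menadione, book the screen once a non-thiol antioxidant also suppresses the band.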